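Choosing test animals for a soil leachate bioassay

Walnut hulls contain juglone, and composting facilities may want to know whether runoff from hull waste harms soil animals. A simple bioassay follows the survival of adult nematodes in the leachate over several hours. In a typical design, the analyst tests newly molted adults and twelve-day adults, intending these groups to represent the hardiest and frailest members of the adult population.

The extremes of age need not be the extremes of sensitivity. On acute juglone, C. elegans can be most vulnerable on day 1 and most resistant near day 3, with day 12 in between. This design could thus swap its labels and miss the hardiest animals entirely.

Establish the age profile before fixing the test groups. Prepare adults aged 1, 3, 5, 8 and 12 days for simultaneous exposure to one leachate batch, with unexposed controls. Note hours since the last molt, since a single day can matter. Count survivors hourly in three or more biological replicates of twenty per age. Take the observed minimum and maximum as the range, and measure any aging decline from the maximum.

Next, compare the ranking with those under heat and chronic paraquat. A reversal seen only in leachate should not be generalized. Greater juglone intake by young adults is plausible but untested. Defenses can also strengthen, as resistance to severe peroxide can rise until about day 10, and the rise persists with impaired feeding.

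Laboratories report conflicting early trends, and leachate may act differently from pure juglone, so confirm the profile for your own species and material.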